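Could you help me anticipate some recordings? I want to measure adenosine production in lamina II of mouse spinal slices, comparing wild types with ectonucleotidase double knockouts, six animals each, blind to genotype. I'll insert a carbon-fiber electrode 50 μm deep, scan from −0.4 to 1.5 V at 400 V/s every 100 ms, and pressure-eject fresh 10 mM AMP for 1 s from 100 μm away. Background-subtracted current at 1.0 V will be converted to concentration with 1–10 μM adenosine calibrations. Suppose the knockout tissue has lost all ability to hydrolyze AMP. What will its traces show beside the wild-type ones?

Let's start with what the electrode sees. We detect adenosine by oxidizing its adenine ring, and AMP carries the same ring. Its phosphate reduces adsorption to carbon, so it responds more weakly, but at nearly the same potentials, including the secondary peak near 1.0 V. Background subtraction won't remove it, because it arrives with the puff.

Could it be too weak to matter? We eject 10 mM, a thousand times our top standard. If we roughly allow ten- to hundredfold dilution and ten- to fiftyfold lower sensitivity, AMP still reads as about 2–100 μM adenosine. That rivals or exceeds the likely enzymatic signal.

So we should expect substantial, adenosine-like transients in the knockouts, rising after each puff and fading as AMP diffuses away, even with no hydrolysis. Wild types will show AMP plus adenosine, probably somewhat larger, although competition for the carbon surface could compress the difference. We could easily mistake the knockout signal for a third enzyme. Before using animals, we should puff AMP at the electrode without tissue and calibrate AMP–adenosine mixtures. Then we can try around 100 μM AMP, measuring its remaining contribution, or confirm production by HPLC or an adenosine biosensor with a null sensor.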